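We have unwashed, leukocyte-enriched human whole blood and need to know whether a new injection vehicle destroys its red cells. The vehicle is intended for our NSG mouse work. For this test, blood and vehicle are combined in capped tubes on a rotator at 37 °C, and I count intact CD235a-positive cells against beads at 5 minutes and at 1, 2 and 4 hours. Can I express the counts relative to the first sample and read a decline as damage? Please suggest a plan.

You can use the first sample as you propose. Early references cause trouble after human blood enters an NSG mouse, where cells are sequestered within minutes and, with this kind of blood, apparently return over the following hours. Your blood stays in rotating tubes. There are no organs to hold cells back and release them, so expect flat counts if the vehicle is harmless and falling counts if it destroys cells.

1. Split each donor's blood into replicate vehicle tubes and saline tubes, keeping the cell concentration and final volume equal. Use the vehicle concentration that the cells will meet in practice.
2. Prepare a detergent-lysed tube as well, to confirm that destroyed cells fall outside your intact-cell gate.
3. Stagger the additions so that every tube is sampled at exactly 5 minutes and at each later time. Invert gently before pipetting, because red cells settle.
4. Dilute a fixed volume, stain it, and add a known number of beads. Titrate the antibody beforehand, since anti-CD235a can agglutinate red cells.
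5. Calculate cells per microliter as (cell events / bead events) × (beads added / microliters of original sample in the counting tube).
6. Calculate the percentage remaining as 100 × (concentration at time t) / (concentration at 5 minutes). Compare vehicle with saline within each donor, including their raw first counts, which will reveal any lysis on contact.
7. Spin a parallel aliquot and measure hemoglobin in the supernatant. This detects slight lysis more sensitively than counting does.

A decline beyond that in saline, accompanied by more free hemoglobin, means that the vehicle damages red cells. If a count comes out well above 100%, check mixing, bead pipetting and evaporation, and repeat that sample.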